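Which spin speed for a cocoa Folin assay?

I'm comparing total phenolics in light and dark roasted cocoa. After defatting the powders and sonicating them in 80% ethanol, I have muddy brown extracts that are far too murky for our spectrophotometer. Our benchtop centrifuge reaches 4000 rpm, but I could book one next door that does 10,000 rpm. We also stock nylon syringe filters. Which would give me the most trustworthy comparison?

Best answer: Develop the colour in the well-mixed, muddy extract, and remove the solids afterwards. Once incubation ends, pass the mixture through 0.22 μm nylon and read promptly at 760 nm, giving standards and blanks the same treatment and timing.

Even sonicated particles can hold reactive compounds, so clearing them out beforehand may cost roughly a fifth to a third of your reading. Expect the faster centrifuge to lose at least as much as a filter. That estimate may not transfer to cocoa, so try both orders on each roast.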